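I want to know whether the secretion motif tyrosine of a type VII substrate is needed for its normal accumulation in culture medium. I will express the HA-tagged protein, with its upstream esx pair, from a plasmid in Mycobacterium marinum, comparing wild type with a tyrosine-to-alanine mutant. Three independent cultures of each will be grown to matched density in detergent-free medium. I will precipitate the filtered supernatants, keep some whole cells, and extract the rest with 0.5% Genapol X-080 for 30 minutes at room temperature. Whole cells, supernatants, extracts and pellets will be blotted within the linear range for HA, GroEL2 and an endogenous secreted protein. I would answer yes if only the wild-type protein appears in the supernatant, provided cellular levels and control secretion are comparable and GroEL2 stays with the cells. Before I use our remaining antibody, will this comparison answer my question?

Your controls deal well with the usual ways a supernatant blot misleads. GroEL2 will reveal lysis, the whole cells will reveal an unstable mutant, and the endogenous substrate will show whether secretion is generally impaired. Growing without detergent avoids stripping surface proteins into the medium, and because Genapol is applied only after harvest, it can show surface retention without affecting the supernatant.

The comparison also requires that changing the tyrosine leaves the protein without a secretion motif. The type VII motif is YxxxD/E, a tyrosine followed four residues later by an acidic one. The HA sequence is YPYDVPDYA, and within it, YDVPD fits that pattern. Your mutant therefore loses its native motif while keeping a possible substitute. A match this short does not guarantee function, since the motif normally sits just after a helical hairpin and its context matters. Could that chance match mislead you under the rule you have set? You will answer yes only if the wild type appears in the medium and the mutant does not. Both carry the same tag, and a tag that replaced the motif would put the mutant into the medium, so it could not create that pattern. Two suitably spaced residues also occur in a great many proteins that are never exported. Nothing here suggests that these function as a signal, and they give no reason to rebuild the constructs.

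The mutant might still turn up in the Genapol extract while missing from the supernatant. That would bear on whether the tyrosine is needed to reach the surface, but your question concerns accumulation in the medium, and protein held on the cells has not accumulated there.

Use the remaining antibody on the comparison as designed. If only the wild type appears in the supernatant across your three cultures, with comparable cellular levels and control secretion and no GroEL2 leakage, you can conclude that the tyrosine is needed for normal accumulation in the medium.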